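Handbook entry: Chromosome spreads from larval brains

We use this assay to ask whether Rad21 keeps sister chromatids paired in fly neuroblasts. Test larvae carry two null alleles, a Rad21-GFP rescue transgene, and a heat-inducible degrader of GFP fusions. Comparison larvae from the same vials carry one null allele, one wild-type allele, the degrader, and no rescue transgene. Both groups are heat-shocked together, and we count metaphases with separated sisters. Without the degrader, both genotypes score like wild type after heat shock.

Use the heterozygous siblings as negative controls, as usual.

1. Confirm their genotype. Heterozygotes can mislead when tagged subunits enter a structure and are then destroyed, weakening it despite a normal allele. These larvae make no Rad21-GFP, so their cohesin stays whole.
2. Heat-shock both groups together, so that stress and degrader exposure match.
3. Score slides blind and compare the groups directly, since the baseline involves no Rad21 destruction.
4. If future controls inherit the tagged transgene, first test them against degrader-free siblings, because reports of such weakening are mixed.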